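In medium containing 1% sucrose, poppy seedlings may barely slow their growth when given an immune-triggering peptide. Arabidopsis responds in that medium, and so does poppy without sugar, which possibly offsets the cost of defence. A recipe inherited from one subject can make another seem incapable.

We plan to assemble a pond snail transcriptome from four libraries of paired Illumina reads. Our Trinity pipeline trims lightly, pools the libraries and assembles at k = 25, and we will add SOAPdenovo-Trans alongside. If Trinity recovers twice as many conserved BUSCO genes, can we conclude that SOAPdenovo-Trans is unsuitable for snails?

The newcomer is being tested under the incumbent's conditions, which may lie far from its own best. Trinity, like Arabidopsis, shows that the input works without validating the recipe for anything else. In plant data, light trimming slightly benefits Trinity but can halve SOAPdenovo-Trans's recovery at k = 25. In snails that is only a suspicion, but we might reject a useful program.

Because the best trimming varies with the assembler, assemble these libraries under both regimes. For the strict one, use Rcorrector, then Trimmomatic with adapter clipping, SLIDINGWINDOW:4:15 and MINLEN:30, tolerating the loss of about a quarter of the reads. If preparation is responsible, SOAPdenovo-Trans's score should rise. Also try k = 21 and multiple k-mers on those reads, since it can then rival or surpass Trinity.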